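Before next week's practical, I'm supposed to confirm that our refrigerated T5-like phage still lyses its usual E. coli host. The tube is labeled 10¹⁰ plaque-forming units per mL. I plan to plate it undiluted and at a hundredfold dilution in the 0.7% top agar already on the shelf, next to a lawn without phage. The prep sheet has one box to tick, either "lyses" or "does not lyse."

Clearing appears as phages infect cells, multiply and spread through the lawn. Firm agar slows that spread, and a phage like this gives smaller plaques and up to fourfold lower counts than in 0.3% agar. I'd change overlays if I needed a titer or plaque sizes. But the sheet asks only whether lysis occurs, and a working stock this concentrated will clear the lawn even with that loss. I'll use the 0.7% agar and tick "lyses" if the phage plates clear while the control grows.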